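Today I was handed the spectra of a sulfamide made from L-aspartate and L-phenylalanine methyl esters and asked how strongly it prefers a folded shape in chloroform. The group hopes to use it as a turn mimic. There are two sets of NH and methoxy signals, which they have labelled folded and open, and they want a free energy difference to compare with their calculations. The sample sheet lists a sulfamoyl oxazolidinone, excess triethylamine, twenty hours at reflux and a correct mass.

The obvious move is to integrate both sets and calculate −RT ln K. But that requires two interconverting forms, and twenty hours in hot base could have given me two diastereomers of identical mass. My free energy would then merely describe the batch's composition.

So I first need a reference made with D-phenylalanine ester. If spiking it in enlarges one existing set, the folded and open labels must go. I will also look for paired α, β and carbonyl carbons and check the ratio by HPLC.

Both the reference and a fresh L,L sample should be made without hot base. I will heat the aspartate ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride alone, at 60 °C for 24 hours, trapping the gases. After evaporation and ether extraction, the chloride meets 1.1 equivalents of partner in ice-cold dichloromethane. Triethylamine goes in last, followed by 30 minutes at room temperature.

This scrambling is thinly documented, so I will check the new samples as well. Folding analysis waits until I have one verified diastereomer.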